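It is easy to write off a mutant of the gene activator EWS/FLI as dead when it scarcely stimulates a reporter driven by an isolated DNA repeat. Yet it can work well on the natural promoter containing that repeat, perhaps helped by adjacent factors. Failure in a stripped-down test may reflect what was stripped away.

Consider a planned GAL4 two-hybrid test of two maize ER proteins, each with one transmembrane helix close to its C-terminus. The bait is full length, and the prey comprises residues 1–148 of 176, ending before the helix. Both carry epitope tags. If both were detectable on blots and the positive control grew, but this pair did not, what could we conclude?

The prey, like the isolated repeat, lacks its usual context, and such losses tend to weaken interactions. Its last 28 residues may form part of the binding surface or place it near the bait. We could conclude only that this fragment gives no signal. Declaring the proteins non-interacting would risk losing a real pair.

Tail-anchored ER proteins can give selective GAL4 signals when intact, and removing just one partner's anchor can abolish them. Make both proteins full length, fused at their N-termini, as bait and as prey. Treat these as the main experiment, with anchor deletions and an unrelated tail-anchored ER control alongside. If the intact pair is also blank, try split-ubiquitin before dismissing it.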